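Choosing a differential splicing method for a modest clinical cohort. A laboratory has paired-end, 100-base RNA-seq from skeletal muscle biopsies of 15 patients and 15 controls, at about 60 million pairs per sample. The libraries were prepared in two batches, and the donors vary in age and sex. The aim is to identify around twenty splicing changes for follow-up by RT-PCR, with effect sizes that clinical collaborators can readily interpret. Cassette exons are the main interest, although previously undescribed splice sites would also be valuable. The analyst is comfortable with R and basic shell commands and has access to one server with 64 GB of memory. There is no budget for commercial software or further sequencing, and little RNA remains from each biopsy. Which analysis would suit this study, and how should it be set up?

I would use STAR followed by rMATS-turbo, which reports cassette exons as percent spliced in (PSI), a measure clinicians can compare directly with RT-PCR.

- Align to GRCh38 with GENCODE annotation in two passes, sharing junctions across samples. Run one at a time, since STAR needs over 30 GB.
- Run rMATS with -t paired, --readLength 100, the correct strandedness and --novelSS, adding --variable-read-length if trimmed. Inspect novel sites in IGV.
- Require at least 20 junction reads in 12 or more donors per group.
- Because the standard rMATS test ignores covariates, fit inclusion and skipping counts in R by beta-binomial regression (glmmTMB), with disease, batch, age and sex. First check that both batches contain patients and controls, as complete confounding cannot be corrected.
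- Shortlist events with adjusted FDR below 0.05 and a PSI difference of at least 0.10, favoring larger changes that are consistent across donors.
- Before spending RNA, pool patients and controls and confirm split reads across every defining junction, including both inclusion junctions of a cassette. GENCODE lists isoforms absent from muscle, and rMATS can build significant events from them.

LeafCutter is the better choice if unannotated or complex splicing becomes the priority. It accepts covariates, although its intron clusters are harder to explain. If patients have different genetic causes, FRASER can find individual outliers.

Check fiber type, fat and fibrosis markers, since tissue composition can mimic splicing changes. To conserve RNA, optimize flanking primers on spare muscle RNA, then make one cDNA batch per biopsy for all twenty assays.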